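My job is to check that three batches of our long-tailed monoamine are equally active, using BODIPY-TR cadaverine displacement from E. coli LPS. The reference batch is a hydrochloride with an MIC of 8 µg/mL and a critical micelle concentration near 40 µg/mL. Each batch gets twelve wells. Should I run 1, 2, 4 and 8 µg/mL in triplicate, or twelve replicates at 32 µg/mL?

The second design stakes everything on one large dose of something soapy. Materials that associate can do less as more is added, because they end up in less available forms. Some plant flavonols stop Staphylococcus growing at moderate doses yet allow growth at higher ones, possibly through clumping.

My equivalent of that returning growth would be fading fluorescence. On a falling curve, a batch containing less active compound could outshine a good one, and replication would only make the wrong answer more precise.

With singly charged amphiphiles, the fall can begin around twice the MIC, probably because mixed micelles with LPS quench the released probe. It can start at half the critical micelle concentration, so 32 µg/mL isn't protected, and a control without LPS could miss it. Meanwhile, a quarter of the MIC can already give a substantial response.

I'll take 1, 2, 4 and 8 µg/mL, confirm that each curve rises throughout, and compare batches only where they are rising.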